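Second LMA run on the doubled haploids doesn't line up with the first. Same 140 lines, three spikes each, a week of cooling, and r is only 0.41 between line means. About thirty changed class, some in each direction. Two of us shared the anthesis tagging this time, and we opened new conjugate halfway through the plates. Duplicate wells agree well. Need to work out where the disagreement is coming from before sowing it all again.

My best bet is that the spikes were cooled at different grain stages, with shared tagging adding to the noise from only three spikes per line. The conjugate is quickest to exclude, though, and good duplicates don't clear it because both wells get the same reagent.

1. Timing comes first, since a few days' error can miss the sensitive window. I'll compare differences between runs by tagger and cooling date, and calculate degree-days from anthesis to cooling. A tagger effect means agreeing on one definition, such as first anthers in the middle of the spike. A date effect sends me to the temperature logs and to scheduling by thermal time.

2. Spike sampling could explain much of the rest, because LMA is patchy even within a line. I'll see whether the thirty switchers sit near the cutoff or depend on one high spike. If so, I need six to eight spikes across several plants and an intermediate class.

3. Warmer growth before cooling can amplify LMA and reorder lines. It can also lift tall checks with 7B resistance, such as Halberd, and the cutoff with them. This may not hold here, so I'll compare temperatures and check readings between runs. If both rose, I'll match temperatures next time and set the cutoff from Hartog and Janz, after confirming they stay low when cooled.

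4. The conjugate should shift readings mainly one way, so it is unlikely to explain everything. I'll look for a step in the plate controls and recalculate r on either side of the change. If there is a step, I'll reassay the affected plates with one lot and a common reference extract.

The deciding bench test is to put retained extracts or meal from both runs on the same plate, using about twelve switchers and six stable lines. If the runs now agree, the assay was responsible and I needn't resow. If they still differ, the difference is in the samples, and I'll compare embryo and distal halves of any spare grain from unexpected positives to exclude sprouting.

If nothing stands out, I'll resow just the switchers, borderline lines and checks in two randomised cooling batches, then classify on means across all runs.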